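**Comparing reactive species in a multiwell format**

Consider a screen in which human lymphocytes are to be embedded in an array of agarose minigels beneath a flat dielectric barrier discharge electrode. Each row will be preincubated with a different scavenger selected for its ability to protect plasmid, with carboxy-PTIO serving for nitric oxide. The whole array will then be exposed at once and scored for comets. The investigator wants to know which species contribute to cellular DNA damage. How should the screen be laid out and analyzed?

The screen needs a duplicate array that receives every reagent but no discharge. On the exposed array alone, a scavenger that fails to protect is indistinguishable from one that causes damage, and selection on plasmid does not exclude the second possibility.

Carboxy-PTIO illustrates the difficulty. It gives plasmid nearly complete protection at about 0.1 mM. When embedded human lymphocytes receive it from a 1 mM stock in distilled water for 30 minutes at 37 °C, however, their visual comet score is about 60%, and it remains similar after plasma. Since this damage arises without exposure, changing the plasma source does not remove it. Results differ between laboratories, and the compound adds no damage or lessens it in some other cells and assays, so each screen must be checked under its own conditions.

First, lay out both arrays with buffer, every vehicle and every scavenger, and include a positive control on the unexposed one. Use the same cell batch, doses, gel format and incubation throughout.

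Second, examine the unexposed array's raw scores. A vehicle that scores above buffer must be corrected. A scavenger that scores above its vehicle is adding damage. Do not apply row-by-row background subtraction to a high baseline, because a row that is equally damaged on both arrays would then appear to be the best protector in the screen.

Third, try any damaging scavenger at a lower concentration or for less time. A harmless, effective condition may not exist, so repeat its unexposed row. Confirm also that the revised dose protects plasmid, a necessary check that falls short of proving activity in cells.

Finally, judge each row by its unexposed twin. Where the twin is clean, compare exposed scavenger and vehicle rows and interpret protection conventionally. Where the twin is high or missing, list that species' role in cells as undetermined.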